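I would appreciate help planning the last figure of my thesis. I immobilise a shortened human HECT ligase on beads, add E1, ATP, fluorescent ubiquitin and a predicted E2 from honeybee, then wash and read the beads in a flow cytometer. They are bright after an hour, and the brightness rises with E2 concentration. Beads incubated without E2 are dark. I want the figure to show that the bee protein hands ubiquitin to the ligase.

A figure built on that titration would present a need for the protein as proof of its catalysis. Something that stimulated the ligase just by being there could also give a dose response. Truncated HUWE1 can respond to an unchargeable E2 variant, although the evidence is slight, the mechanism is unknown and your ligase may differ.

Make the first panel a charging gel. Give the bee protein E1, ubiquitin and Mg-ATP for up to ten minutes without beads, and split the sample. An adduct one ubiquitin larger should appear without reductant and vanish with it.

The decisive panel compares wild type with a catalytic cysteine-to-alanine mutant across your titration. Purify them alike, and verify that the mutant folds but does not charge. Include tubes missing E1, E2, ligase or ATP.

If the wild type charges and mutant beads stay dark, you have evidence of transfer. If mutant beads light up, the wild type may still work, but this assay cannot show it. In that case, purify charged E2 away from E1 and follow its discharge onto the ligase.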